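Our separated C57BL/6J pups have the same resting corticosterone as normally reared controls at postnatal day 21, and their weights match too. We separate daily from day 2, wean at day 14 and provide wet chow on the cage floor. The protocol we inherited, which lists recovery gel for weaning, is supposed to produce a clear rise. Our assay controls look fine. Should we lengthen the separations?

The wet chow is the detail to notice. Early-weaned pups on moistened chow tend to have near-normal weight and corticosterone. Low-protein, vitamin-free recovery gel alone lowers weight and raises corticosterone, plausibly through malnutrition, so your substitution could have erased the rise. The evidence is limited, so before lengthening separations, pilot both diets against normally reared controls, using several litters each and humane endpoints for poor growth. Then either keep chow and consider measuring stress reactivity, or use gel and describe the model as combined separation and nutritional stress.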